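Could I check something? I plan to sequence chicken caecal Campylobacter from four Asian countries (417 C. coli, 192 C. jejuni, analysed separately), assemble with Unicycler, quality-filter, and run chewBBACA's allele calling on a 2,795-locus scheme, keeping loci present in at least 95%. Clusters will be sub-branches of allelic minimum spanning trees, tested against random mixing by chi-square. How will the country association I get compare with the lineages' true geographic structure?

The thing I notice is that Campylobacter recombines heavily, and allelic distances don't distinguish imported DNA from inherited DNA. Could that scramble your clusters? An import usually spans a few hundred bases to a few kilobases, so it changes one or a few loci, each counting once however many SNPs arrive. Your 95% filter should leave roughly a thousand loci. Close relatives will differ at tens of those and unrelated lineages at many hundreds, so moving an isolate into the wrong lineage would take replacement of a large part of its genome. Even C. coli carrying substantial C. jejuni DNA will generally group with relatives that inherited the same imports. Recombination can blur the long links between clusters, but your test depends on cluster membership.

So I'd expect your country association to track the true geographic structure of the lineages you sample well. Locally concentrated lineages should form sub-branches dominated by one country, widespread ones should form mixed branches, and any substantial structure should register in the chi-square, with more power for C. coli.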